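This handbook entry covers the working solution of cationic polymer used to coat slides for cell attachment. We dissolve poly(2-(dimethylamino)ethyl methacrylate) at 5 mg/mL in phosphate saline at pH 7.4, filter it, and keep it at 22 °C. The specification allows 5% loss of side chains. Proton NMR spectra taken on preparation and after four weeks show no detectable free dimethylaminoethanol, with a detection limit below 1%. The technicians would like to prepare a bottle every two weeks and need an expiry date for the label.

Assign the two-week expiry from the existing stability check.

1. Confirm the polymer's identity on the container, because similar names conceal very different stabilities. Polymers of 2-(dimethylamino)ethyl acrylate hydrolyse quickly at first and gain much less protection from mild acid than hydroxide concentration predicts. They need separate early and late rates at the storage pH. Our polymer is the much more stable methacrylate, so those rates and their short hold times do not apply.
2. Compare the result with the specification. Loss is below 1% at four weeks, so it is comfortably below 5% at two weeks. Fitting two phases to undetectable loss would add nothing.
3. Prepare each bottle at the same concentration and pH, and store it at 22 °C, because these are the conditions that the spectra support. There is no need to acidify it.
4. Write the preparation and expiry dates on the label, and discard any cloudy solution, since contamination can spoil a chemically stable stock.
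5. Repeat the check if the polymer or storage conditions change, because the present result covers only this formulation.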